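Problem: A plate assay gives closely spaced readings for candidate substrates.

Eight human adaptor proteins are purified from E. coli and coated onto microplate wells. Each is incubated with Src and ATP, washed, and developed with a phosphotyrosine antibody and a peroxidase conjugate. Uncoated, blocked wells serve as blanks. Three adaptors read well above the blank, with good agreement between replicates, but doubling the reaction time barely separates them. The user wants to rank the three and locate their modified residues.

A ranking against uncoated wells could put first a protein that Src never touched. Bacterial kinases can modify tyrosine, serine and threonine during expression, even on proteins with no kinase domain. The antibody counts that phosphate along with any from Src, which can create a false hit or mask a true one. The essential fix is to give each adaptor its own measured baseline.

1. Blot each untreated stock and analyse it by mass spectrometry, allowing phosphate on all three residues. Inspect every band, including faster ones. Phosphopeptides or phosphatase sensitivity indicate real modification. The frequency of this background is not established, and stocks that test negative need only routine controls.

2. Coat all wells for a given adaptor from one preparation. Batches may differ, particularly if only some were purified with phosphatase inhibitors.

3. Set up complete reactions alongside wells lacking Src, lacking ATP, lacking adaptor, and containing inactive Src. Measure bound adaptor in parallel wells, for example through its tag.

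4. Using blank-corrected readings within the linear range, calculate R = phospho-signal / bound adaptor. Rank by R(complete) − R(no Src), accepting only reproducible gains that depend on ATP and active enzyme.

5. Do not treat phosphatase-exposed protein as zero. Signal can persist after extra lambda phosphatase, and calf intestinal or shrimp enzyme may leave it unchanged. Persistence does not establish nonspecific binding. If you pretreat, measure the remainder and remove or inhibit the phosphatase before Src goes in.

6. Where possible, confirm hits with gamma-labelled radioactive ATP and the same substrate and enzyme controls. Existing phosphate carries no label.

7. Map reacted and unreacted protein together. Assign Src only new or increased sites, and verify that mutating them reduces fresh incorporation. Report uncovered regions as unknown, and do not assume that bacterial sites occur in human cells, even if software predicts them.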